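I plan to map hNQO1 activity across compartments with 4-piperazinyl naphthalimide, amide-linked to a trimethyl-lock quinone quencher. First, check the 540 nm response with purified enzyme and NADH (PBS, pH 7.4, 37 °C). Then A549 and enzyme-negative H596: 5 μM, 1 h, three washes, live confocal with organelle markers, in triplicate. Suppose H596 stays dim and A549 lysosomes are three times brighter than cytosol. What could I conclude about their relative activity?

Your enzyme-free background is worth considering first, since acid might unmask the probe. Amide hydrolysis at pH 5 should be negligible in an hour, though, and the acylated nitrogen won't protonate. Dim H596 cells, which also have acidic lysosomes, argue against this.

The released dye is different, because cleavage exposes a basic piperazine with a pKa of roughly 8. It can cross membranes when neutral and become trapped when protonated. Between cytosol at pH 7.2 and lysosomes near 4.7, equilibrium enrichment could reach a few hundredfold, far more than your threefold difference requires. Diffusion across a cell takes seconds and membrane crossing probably seconds to minutes, so an hour allows extensive redistribution. Protonation also suppresses electron-transfer quenching, making each molecule brighter in acid. Neither your pH 7.4 assay nor H596, which makes little product, tests these effects.

You could conclude that A549 cells activate the probe, consistent with NQO1, but nothing about relative activity between compartments. Most likely, cytosolic NQO1 makes dye that then collects in lysosomes. Give the free dye to H596 cells, where I'd expect the same puncta, fading with bafilomycin. To compare compartments, assay fractions at a common pH with NADH, with and without dicoumarol.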